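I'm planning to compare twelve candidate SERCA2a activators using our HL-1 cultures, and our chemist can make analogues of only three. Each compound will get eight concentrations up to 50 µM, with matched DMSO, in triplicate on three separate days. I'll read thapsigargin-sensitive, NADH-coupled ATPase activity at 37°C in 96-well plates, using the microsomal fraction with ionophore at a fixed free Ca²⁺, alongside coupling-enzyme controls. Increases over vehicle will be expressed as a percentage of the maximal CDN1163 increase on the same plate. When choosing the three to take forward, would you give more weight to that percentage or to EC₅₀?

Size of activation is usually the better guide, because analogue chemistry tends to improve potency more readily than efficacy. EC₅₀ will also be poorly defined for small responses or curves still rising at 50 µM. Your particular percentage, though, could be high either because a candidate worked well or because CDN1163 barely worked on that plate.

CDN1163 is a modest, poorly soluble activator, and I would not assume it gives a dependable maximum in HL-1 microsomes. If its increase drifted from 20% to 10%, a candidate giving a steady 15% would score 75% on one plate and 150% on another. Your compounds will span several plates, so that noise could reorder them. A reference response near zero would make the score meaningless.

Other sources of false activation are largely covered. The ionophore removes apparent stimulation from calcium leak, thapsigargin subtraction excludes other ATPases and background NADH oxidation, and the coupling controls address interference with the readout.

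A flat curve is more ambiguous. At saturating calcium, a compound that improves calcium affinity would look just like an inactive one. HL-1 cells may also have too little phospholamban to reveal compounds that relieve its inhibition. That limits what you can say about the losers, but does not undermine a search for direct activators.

That leaves the denominator, so is there anything in this design that would let it mislead you unnoticed? CDN1163 and the candidates are read on the same plate, with the same microsomes and the same fixed free Ca²⁺. The readout is thapsigargin-sensitive ATP hydrolysis, so whatever else the reference might do in an intact cell does not enter the score. A less responsive preparation will probably shrink both responses, which is the reason to normalise. Random error in the reference cannot reorder compounds within a plate, and between plates it should show up as disagreement across your three days. Your existing vehicle wells will also make a near-zero CDN1163 increase obvious, so look at that raw increase as you analyse each plate.

I would run the comparison as planned and give more weight to the percentage of the CDN1163 maximum. Take forward the three compounds with the largest concentration-dependent increases that recur on all three days, and use EC₅₀ to separate close candidates whose curves reach a plateau.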